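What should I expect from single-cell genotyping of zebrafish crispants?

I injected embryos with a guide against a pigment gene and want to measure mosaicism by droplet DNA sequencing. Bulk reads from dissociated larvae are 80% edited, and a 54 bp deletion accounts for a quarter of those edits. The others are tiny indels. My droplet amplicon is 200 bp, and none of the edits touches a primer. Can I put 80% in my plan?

Put down about 60%, your small-indel frequency. Droplet assays can substantially undercount deletions beyond about 40 bp even when both primers can bind. Yours leaves a 146 bp product, and anything below roughly 170 bp is suspect. If those alleles get scored as unedited, the reported rate is bulk editing times the share of edits that are small: 0.80 × 0.75 = 0.60. The fish are still just as edited.

This rule rests on little evidence, so split one suspension between both assays and see whether the 54 bp deletion holds its frequency.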